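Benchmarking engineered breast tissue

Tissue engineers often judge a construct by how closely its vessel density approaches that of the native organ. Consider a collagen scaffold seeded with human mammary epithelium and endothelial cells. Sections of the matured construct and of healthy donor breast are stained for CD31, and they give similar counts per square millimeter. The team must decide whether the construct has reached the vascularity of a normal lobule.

Equal counts imply equal density only when the stain detects the same fraction of vessels in both materials. Within the breast, that fraction varies. Carcinoma vessels and larger normal vessels are usually CD31-positive and CD36-negative, but most lobular capillaries can express CD36 while CD31 and von Willebrand factor remain undetectable. A construct may therefore match a benchmark that omits most native capillaries.

The remedy is to label both materials for CD31 and CD36 in distinct channels, with thresholds drawn from controls lacking primary antibody. Outline the donor's intralobular stroma, since including the sparser tissue between lobules would dilute the reference. Exclude adipocytes and plasma cells, and assign pericytes to their vessels. Establish that CD36-only structures are capillaries from their laminin sheaths, single-file erythrocytes, and links to CD31-positive vessels. Density is then the number of distinct, validated vessels with either label divided by area.

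Support for this staining pattern varies among laboratories, so investigators should determine the CD36-only share in their own donors. Marker coverage in the construct requires separate validation.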